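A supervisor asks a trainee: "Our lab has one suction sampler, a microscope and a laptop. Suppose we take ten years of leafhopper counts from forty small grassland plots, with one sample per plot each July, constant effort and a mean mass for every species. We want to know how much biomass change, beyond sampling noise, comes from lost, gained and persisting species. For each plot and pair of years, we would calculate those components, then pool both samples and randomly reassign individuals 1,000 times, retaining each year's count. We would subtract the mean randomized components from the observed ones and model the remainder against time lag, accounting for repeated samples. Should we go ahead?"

We can start with the measurements. Suction sampling catches some species better than others, but constant effort and a fixed season make it a reasonable index of July biomass. Fixed species masses omit changes in body size, which limits the interpretation without spoiling it. Pairs of years share samples, and our model already allows for that.

Now we ask what the shuffle does. It erases differences in composition, as intended, but retaining each year's count also builds the observed change in abundance into every randomized pair. The expected randomized biomass change is the difference in counts multiplied by the pooled mean mass per individual. Our three components sum to the total change, so subtracting their randomized means removes that entire quantity, whether it was noise or a real decline.

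Suppose we catch 200 leafhoppers in one year and 100 in another, with every species halved and none lost. Biomass has fallen by half, all through persisting species. The shuffled samples also contain 200 and 100 individuals, and also lose half their biomass on average. Our remainders therefore sum to zero, and we would call a collapse sampling noise. In general, their sum is nonzero only when mean mass per individual changes.

Could the count differences be mere sampling artefacts that we want removed? With constant effort, they contain the very abundance signal we are after. Forty plots will not rescue us either, because the same subtraction occurs in each, and a steady decline would lose more signal at longer lags.

We should not go ahead with this correction, since it would erase real biomass change driven by abundance. Instead, we should model the observed components against lag and estimate the noise baseline from closely spaced replicate samples, taken on undisturbed patches within a subset of plots one July. That needs only our existing sampler, and shows how much apparent loss and gain arises when no time has passed, provided those plots span the densities in the series.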